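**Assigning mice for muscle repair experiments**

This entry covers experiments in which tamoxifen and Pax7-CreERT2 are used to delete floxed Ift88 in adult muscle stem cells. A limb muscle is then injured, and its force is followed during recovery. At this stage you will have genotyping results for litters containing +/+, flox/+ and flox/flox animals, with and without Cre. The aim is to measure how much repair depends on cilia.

The usual shortcut is to count Cre-positive flox/+ mice as normal. However, deleting one copy can impair both ciliation and repair, so including them narrows the apparent knockout deficit.

1. Reserve the control group for Cre-positive +/+ littermates, because they retain both copies.
2. Give every group tamoxifen, so that treatment is matched.
3. Omit Cre-positive heterozygotes or report them separately, because they represent partial loss.
4. If you keep them, measure their shortfall against controls, since its size is poorly established. Do not merge groups after a nonsignificant test, because small samples miss real differences.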